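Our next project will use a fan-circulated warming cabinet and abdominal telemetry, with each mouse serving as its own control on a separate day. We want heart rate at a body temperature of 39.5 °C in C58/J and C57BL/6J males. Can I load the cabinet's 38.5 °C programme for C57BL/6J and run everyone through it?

That programme could overheat your C58/J mice. Measured under the skin, young males reach 39.5 °C in 33.5 °C air and can top 40 °C at 38.5 °C, despite their lower resting temperature. Expect a gap with your cabinet and telemetry too, though its size needs measuring.

With a removal limit from your veterinarian, watch two or three of each strain at 33.5 °C, increasing the heat only for those that plateau below target. If C58/J runs hotter, try a separate, cooler programme, and verify it over a whole session before collecting heart rates.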